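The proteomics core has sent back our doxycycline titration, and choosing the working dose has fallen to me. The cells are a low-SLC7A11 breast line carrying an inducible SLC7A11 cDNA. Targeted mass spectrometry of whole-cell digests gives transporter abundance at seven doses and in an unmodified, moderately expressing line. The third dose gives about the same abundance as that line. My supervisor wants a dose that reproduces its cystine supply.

A whole-cell digest yields the same peptides from a transporter stranded inside the cell as from one working at the surface. Better precision than a blot does not help me with that. SLC7A11 made from an added cDNA tends to move less cystine per molecule than the endogenous protein, even at moderate levels, probably because other transporters compete for the SLC3A2 it needs for trafficking. Doxycycline is driving a transgene here, so I expect dose three to undershoot.

I will repeat the titration, keeping all the higher doses, and read out radiolabelled cystine uptake beside the parent and the unmodified reference. I need unstressed cells, a time point in the linear range and an erastin control. For each condition I will take blank-subtracted counts per cell over the parental value. The working dose is whichever reproduces the reference's ratio, even if its peptide signal looks excessive.

I won't simply multiply the abundance target by a guess. This mismatch has been seen in few lines, all with C-terminal tags, and its size is unsettled. Setting uptake per unit of protein against the core's numbers will show how large ours is.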